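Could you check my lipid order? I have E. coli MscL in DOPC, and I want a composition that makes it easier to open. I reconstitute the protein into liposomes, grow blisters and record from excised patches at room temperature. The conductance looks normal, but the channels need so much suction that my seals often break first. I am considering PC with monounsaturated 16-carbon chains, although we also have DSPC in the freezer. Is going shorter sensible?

Yes, order the shorter lipid. Thickness can be a misleading guide in nanodiscs, where cold-assembled DSPC expands MscL, perhaps because a scaffold holds sparse lipids over a fixed area. Your patches come from liposomes and have no scaffold, so ordinary hydrophobic matching applies. A thinner fluid bilayer favors the flattened open channel and lowers the tension needed, whereas DSPC would give you a stiff gel. Reconstitute in di-16:1 PC as usual, and compare activation midpoints against DOPC using matched pipettes, ideally imaging patch curvature to convert pressure into tension.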